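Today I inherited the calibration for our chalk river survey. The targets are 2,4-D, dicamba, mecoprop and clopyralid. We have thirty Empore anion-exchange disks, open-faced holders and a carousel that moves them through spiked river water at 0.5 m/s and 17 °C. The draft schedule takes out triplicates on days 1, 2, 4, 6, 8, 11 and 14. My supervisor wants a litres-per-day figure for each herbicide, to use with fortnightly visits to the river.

I will put a 0.2 µm polyethersulfone membrane over every calibration disk and use the same assembly in the river. At this speed and temperature, exposed disks can start losing integrity around day seven, so the sets for days 8, 11 and 14 could be hard to handle and extract at all. No cleanup would fix that. I would also expect humic staining, more scatter and earlier flattening. Open faces belong in one-to-four-day presence checks. Evidence for that lifetime is thin, though a few spares on the carousel would show how it applies here.

Preparation starts with an overnight methanol soak and a rinse for the membranes. I will condition the disks in the order acetone, methanol, water, 1 M sodium hydroxide, water, and keep them wet.

Next comes recovery, for which I will spike and dry disks, then elute with 10 mL of 9:1 ethyl acetate/acetic acid. Clopyralid needs watching, as it can come off poorly, probably through strong binding. All the acetic acid must evaporate before I methylate.

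During the run, I will renew the spiked water before about a tenth of its volume has been cleared, analysing it before and after. Fitting each herbicide's mass to M(t) = M∞(1 − exp(−kt)) gives its time to half of equilibrium, ln(2)/k. The slope of mass against time up to then, divided by mean water concentration, gives Rs in litres per day.

The fortnightly visits remain provisional. Covered disks can have half-times as short as six days, and I can lengthen the window only where adding later points leaves the slope nearly unchanged. If day 14 fails that check, we must collect sooner, or C = M/(Rs × t) will understate the concentration. At each collection, I will record the state of the disks and check agreement within triplicates.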